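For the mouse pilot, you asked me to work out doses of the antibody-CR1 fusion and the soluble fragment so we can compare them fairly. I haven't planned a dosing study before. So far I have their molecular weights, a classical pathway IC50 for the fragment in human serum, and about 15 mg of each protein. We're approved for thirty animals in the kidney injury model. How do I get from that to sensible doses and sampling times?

Match doses by moles of CR1, counting two per fusion if it carries two. First measure both proteins' IC50s in mouse serum, in both the classical and alternative pathways, since human values may not transfer. Paired CR1(1-10) units can be severalfold more potent per unit in the human alternative pathway alone, probably by binding neighboring C3b. If that holds in mouse, better protection at matched doses needn't mean targeting.

Aim initially for about ten times the fragment's IC50 in the pathway driving your model, assuming 1 mL of plasma per 25 g mouse and correcting for assay serum dilution. For scale, 10 mg/kg takes 0.25 mg per mouse, so you have plenty.

I'd use five groups of six: vehicle and each protein at two matched doses, threefold apart, given intravenously just before injury. Take a baseline, then stagger bleeds at 15 minutes and 2, 6 and 24 hours within your approved limits, collecting kidneys at the model's usual endpoint.

Measure drug levels, activity of both pathways and kidney C3 deposition. The fragment will probably clear faster and may need redosing.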